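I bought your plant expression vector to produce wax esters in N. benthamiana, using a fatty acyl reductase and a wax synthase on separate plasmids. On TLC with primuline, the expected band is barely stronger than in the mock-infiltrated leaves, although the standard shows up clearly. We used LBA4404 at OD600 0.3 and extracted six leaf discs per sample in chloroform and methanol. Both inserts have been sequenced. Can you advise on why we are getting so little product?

The likeliest cause is weak expression, as LBA4404 often performs poorly in N. benthamiana and you don't mention a silencing suppressor. I would work through these in order:

1. Improve delivery. Move both plasmids into GV3101 or AGL1, checking antibiotic compatibility, and mix them at OD600 0.3 each with a P19 strain at 0.1. Include 150 µM acetosyringone and harvest after five days. A parallel GFP patch should be bright by day three.

2. Increase the sample. Six discs may give too little product above the native wax background. Extract about 200 mg of fresh tissue, concentrate to 50 µL and load equal tissue equivalents. Develop in hexane, diethyl ether and acetic acid (90:10:1). Sterol esters run close to wax esters and may account for the mock band.

3. Check the enzyme pairing. Both enzymes need access to the same substrates, so a plastid-targeted reductase may pair poorly with an ER synthase.

The quickest diagnostic is to include a reductase-only patch and run a fatty alcohol standard. Alcohols accumulating with both enzymes present implicate the synthase, whereas none in either patch, despite bright GFP, points to the reductase.

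If the band stays faint, use GC-MS to look for new wax species, and try both genes on one T-DNA or add WRINKLED1 to boost fatty acid supply.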